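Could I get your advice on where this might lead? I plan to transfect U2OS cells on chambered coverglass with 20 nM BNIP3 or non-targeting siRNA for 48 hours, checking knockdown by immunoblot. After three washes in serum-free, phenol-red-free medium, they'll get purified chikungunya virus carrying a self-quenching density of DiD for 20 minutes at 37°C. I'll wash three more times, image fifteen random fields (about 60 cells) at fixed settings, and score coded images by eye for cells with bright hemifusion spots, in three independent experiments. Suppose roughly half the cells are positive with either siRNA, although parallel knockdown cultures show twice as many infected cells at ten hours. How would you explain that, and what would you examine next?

Let's follow the dye. It starts quenched in the viral envelope, and washing removes most free particles. Bound or endocytosed virions stay dim because their dye remains crowded, while lipid mixing with an endosome dilutes it and gives a bright spot. Could aggregates or spontaneous transfer fool us? DiD exchanges slowly, and twenty minutes in serum-free medium gives little opportunity for transfer or lysosomal breakdown. To hide a doubling of fusion, false spots would have to account for most of our positive cells, which is unlikely. An ammonium chloride or bafilomycin control would measure that background.

Next we turn spots into a yes or no for each cell, losing the distinction between one event and several. Have we saturated the score? With half the cells positive, a rough Poisson estimate gives 0.7 events per cell, and doubling that would give 75% positive. With about 60 cells per condition in each of three experiments, we should see such a shift. Uneven susceptibility would shrink it somewhat, and we could miss a small effect, but a full doubling is unlikely to look flat.

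Finally, the dye stays in the membrane while the genome has further to go. A fusion pore must open, the nucleocapsid must uncoat, and the RNA must be translated and replicated. Our spots report none of those steps.

So our likeliest reading is that BNIP3 restricts infection after hemifusion, with binding, uptake and lipid mixing largely unchanged. Next we would bypass entry by transfecting a chikungunya reporter replicon RNA into both sets of cells, with a control RNA for delivery and general translation. If the knockdown advantage persists, early reporter output and a replication-defective version would test translation, while a time course of negative-strand RNA would test replication. If it disappears, we would turn to pore opening and uncoating.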